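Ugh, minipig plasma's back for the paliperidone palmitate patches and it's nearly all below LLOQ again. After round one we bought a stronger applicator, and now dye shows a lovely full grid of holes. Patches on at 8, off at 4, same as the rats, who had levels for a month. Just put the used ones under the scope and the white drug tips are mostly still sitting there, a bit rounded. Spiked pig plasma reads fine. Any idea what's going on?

The drug is leaving with the patch, most likely because eight hours is too short. Tips rich in poorly soluble drug can take days to dissolve or detach in living minipigs even when they work in rats, probably because the thicker skin supplies little moisture. The other contender is shallow entry. Dye only proves that you've broken the surface, so that too could give you a perfect grid and slightly rounded tips.

To separate these, remove occluded patches from one animal at 24, 48 and 72 hours, inspect the tips and assay what's left against unused ones, including any saved from this study. Also check depth with the patch in place by OCT, or cryosection freshly treated minipig skin.

If depth is good, use the shortest tolerated wear at which tips are gone and residual drug levels off, treating 48 hours as a starting point. If tips persist, add a fast-dissolving PVP/sucrose layer behind them. Failing that, reduce the drug to polymer ratio. If the junction between tip and shaft sits above the skin, try longer or more widely spaced needles with the drug confined to the ends. Apply to taut, thinner skin, such as behind the ear, hold for 30 to 60 seconds and secure with foam under a wrap to stop them backing out.

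I'd hold off on more PK until the tips stay in the skin. When you do repeat it, sample just before removal and over the following days to confirm a depot, and include a small intramuscular arm to show whether that dose can exceed your LLOQ in a much heavier animal.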